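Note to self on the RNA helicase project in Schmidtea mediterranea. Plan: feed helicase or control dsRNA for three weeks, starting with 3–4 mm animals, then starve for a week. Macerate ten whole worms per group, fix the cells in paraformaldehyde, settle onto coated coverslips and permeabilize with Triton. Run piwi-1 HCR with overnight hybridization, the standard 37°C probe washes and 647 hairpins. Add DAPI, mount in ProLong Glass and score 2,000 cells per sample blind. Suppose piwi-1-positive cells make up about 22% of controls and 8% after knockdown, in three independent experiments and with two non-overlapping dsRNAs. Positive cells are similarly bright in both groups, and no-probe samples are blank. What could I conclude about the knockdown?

Out of 2,000 cells, I would be counting about 440 positives in controls and 160 after knockdown. Sampling error is under one percentage point, against a fourteen-point gap, and three independent experiments make a chance batch effect unlikely. Two non-overlapping dsRNAs argue strongly against an off-target explanation.

Could the cells still be present but harder to detect? A helicase might affect piwi-1 RNA itself, but a general reduction should dim the remaining positives, and they are equally bright. Blank no-probe samples exclude autofluorescence as the source of the signal, while 22% is a plausible neoblast share. Complete loss of the marker in a subset remains possible, so strictly I am counting cells that express piwi-1.

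The denominator also deserves some arithmetic. Controls have about 28 positives per hundred negatives, and knockdowns have about nine. To produce that by dilution alone, the other cells would have to more than triple relative to controls. That is hard to imagine in four weeks, the last without food. Differences in feeding or body size could shift the proportion somewhat, but starvation generally preserves neoblasts, and macerating whole worms avoids regional sampling bias.

Preparation losses would need to be similarly large, removing about 70% of the positives selectively and only after knockdown. Ordinary losses during settling and washing should affect both groups alike, so I do not find that persuasive. By contrast, neoblasts divide on a timescale of a day or a few days. A net shortfall of only about 4% per day, compounded over four weeks, would account for the whole decline.

I would conclude that knockdown reduces the proportion of piwi-1-positive cells by roughly two-thirds, most likely because the helicase is needed to maintain the neoblast pool. I am confident about the proportion and fairly confident about real depletion. These data would not distinguish reduced division, death or premature differentiation, or show that the helicase acts within neoblasts. My one check would be whole-mount staining for an independent neoblast marker, such as histone h2b, in size-matched animals.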